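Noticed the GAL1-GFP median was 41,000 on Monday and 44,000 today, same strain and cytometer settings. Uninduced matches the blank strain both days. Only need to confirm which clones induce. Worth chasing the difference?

No, it isn't worth chasing. Going from 41,000 to 44,000 is a change of about 7%, which is ordinary day-to-day variation for GAL1-GFP, even with identical cytometer settings. Small differences in culture density, time in galactose or instrument performance can each move a median that much. Your uninduced cells match the blank strain on both days, so you have a clean baseline for a yes or no call.

To finish the screen, I'd do the following:

1. Keep the same induction conditions and settings, and use the same scatter gate for single cells throughout. There is no need to repeat Monday's samples or run calibration beads for this purpose.

2. Include the blank strain and this inducing strain in each session. The blank defines your negative population, and the known inducer tells you that the galactose and medium worked if a batch of clones comes up dark.

3. Set a GFP-positive gate just above the blank, so that about 1% or fewer of the blank cells fall inside it. Call a clone positive when most of its cells move well into that gate with galactose and its uninduced sample stays at background.

4. Glance at each histogram as you record the median. About 10,000 cells per sample is plenty to see whether the population has shifted together. If the reporter is on a plasmid, a small dark fraction is normal because some cells lose it, and that is no reason to reject a clone.

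5. Keep two or three independent positives with typical brightness, and freeze them in 15% glycerol from uninduced cultures. If the reporter is integrated, pass over any clone that is about twice as bright as its siblings, since it may carry extra copies.

For your notebook, it is enough to record both medians and mark the strain as inducing on both days. You can score the remaining clones as planned.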